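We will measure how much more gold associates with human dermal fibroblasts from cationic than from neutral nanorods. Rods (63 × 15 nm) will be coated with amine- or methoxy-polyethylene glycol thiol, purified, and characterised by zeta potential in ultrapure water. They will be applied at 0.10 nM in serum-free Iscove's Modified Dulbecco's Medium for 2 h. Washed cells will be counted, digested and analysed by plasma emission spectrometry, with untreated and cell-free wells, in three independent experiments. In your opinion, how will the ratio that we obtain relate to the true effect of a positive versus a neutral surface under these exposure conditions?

Thiol-anchored polyethylene glycol forms a hydrated layer that stabilises gold rods and resists adsorption. Terminal amines are mostly protonated at physiological pH, whereas methoxy ends are uncharged, so these coatings compare charge on otherwise similar particles. Elemental analysis then measures all cell-associated gold, both surface-bound and internalised, which is the quantity you want.

Since zeta potential is measured in water, the natural question is whether the medium would erase the charge difference. That would chiefly require an adsorbed protein layer, as can form in serum. Serum-free Iscove's medium supplies salts, amino acids, vitamins and buffer, with no protein, and washed or medium-exchanged cells should add little in 2 h. Its salts will screen the charge and lower the magnitude of the zeta potential, but the amines remain protonated and can still interact with the anionic cell surface at close range. That screening is part of the exposure conditions you are asking about, so it does not bias the comparison.

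Cell-free wells account for gold retained by the plastic, untreated cells give the analytical background, and counting corrects for differences in cell number.

I would expect your background-corrected ratio of gold per cell to be a fair estimate of the true effect of a positive versus a neutral surface under these conditions, most likely with more gold from the cationic rods. Report it with its spread across the three experiments.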